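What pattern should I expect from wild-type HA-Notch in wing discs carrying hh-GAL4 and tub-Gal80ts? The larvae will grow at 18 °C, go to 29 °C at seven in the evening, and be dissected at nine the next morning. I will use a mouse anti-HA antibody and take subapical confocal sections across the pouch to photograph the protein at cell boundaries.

Best answer: Any image taken after lifting a repressor depends on how far induction has got. Early on, only some cells have responded, probably because they escape at different times, and their protein has had little time to travel. With your genotype, a two-hour release gives isolated cells with Notch in perinuclear endoplasmic reticulum puncta. That is useful for starting a pulse-chase, but subapical sections could miss it.

Your schedule, however, allows fourteen hours, which is long enough for the familiar accumulated pattern. Expect a subapical honeycomb in the posterior compartment. Fix at nine, take the sections you planned, and use the anterior side to judge background.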